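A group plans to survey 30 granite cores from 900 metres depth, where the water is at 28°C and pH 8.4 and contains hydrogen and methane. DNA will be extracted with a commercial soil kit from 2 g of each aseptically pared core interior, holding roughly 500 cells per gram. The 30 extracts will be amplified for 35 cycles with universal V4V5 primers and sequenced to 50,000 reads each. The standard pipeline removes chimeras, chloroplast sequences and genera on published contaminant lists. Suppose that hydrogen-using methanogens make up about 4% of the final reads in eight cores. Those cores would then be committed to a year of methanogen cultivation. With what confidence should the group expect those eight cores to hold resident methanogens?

Hydrogen, methane, 28°C and pH 8.4 all suit methanogens, but the methane could be abiotic or transported, so we need the reads to stand on their own.

Each extraction starts with 2 g × 500 cells per gram = 1,000 cells. Taken literally, 4% is 0.04 × 1,000 = 40 cells, before extraction losses and before we take an aliquot for PCR. At that input, 35 cycles can amplify stray DNA as readily as resident DNA, and 50,000 reads merely resample the same few molecules.

Paring deals with surface contamination, though not necessarily with drilling fluid inside fractures, and it does nothing about reagents. Chimeras are an unlikely explanation after filtering. The contaminant lists remove familiar offenders, but cannot tell us what is in this kit lot or laboratory, and removing those reads inflates the share of whatever remains.

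We might argue that strict anaerobes are improbable reagent contaminants. They are certainly uncommon ones, but DNA needs no living cell, and a laboratory equipped to grow methanogens could harbour their DNA or amplicons. Such sequences would pass the filter and look ecologically convincing.

Could the other 22 cores serve as controls? Not reliably, because a contaminant present at a few copies would appear in some tubes and miss others. The eight might also share an extraction batch or drilling run. Patchy residents would give the same pattern, and no blanks are described that could separate these explanations.

We should therefore have low confidence that those eight cores hold resident methanogens. They may, but this design cannot support a numerical probability or justify a year's cultivation. Before committing, we should sequence several blanks carried through crushing and extraction with each batch, and require mcrA detection clearly above blanks in fresh, larger interior samples extracted with a different reagent lot.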